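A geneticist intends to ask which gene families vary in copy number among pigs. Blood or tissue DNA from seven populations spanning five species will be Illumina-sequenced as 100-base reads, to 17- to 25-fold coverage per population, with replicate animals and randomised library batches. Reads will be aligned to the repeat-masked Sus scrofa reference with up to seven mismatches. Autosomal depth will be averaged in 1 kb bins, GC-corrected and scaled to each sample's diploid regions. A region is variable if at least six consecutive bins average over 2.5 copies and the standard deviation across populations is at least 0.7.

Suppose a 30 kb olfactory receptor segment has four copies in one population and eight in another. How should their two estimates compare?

Let's start with what we count. At 20-fold diploid coverage, 30 kb yields about 6,000 reads, so four copies give roughly 12,000 and eight give 24,000. Even if masking removes half, counting error is around one percent. Scaling to each sample's diploid regions removes the difference in overall depth.

Could uneven coverage fake or erase that gap? We would need a nearly twofold, population-specific bias sustained across thirty bins after GC correction, despite randomised batches. Residual bias might matter for borderline calls, but it is unlikely to approach that size.

What about alignment? Seven mismatches per 100 bases comfortably accommodates the roughly one or two percent divergence expected among these species, so we should lose few reads. Very similar olfactory receptor paralogues could contribute reads and compress the ratio somewhat, but most family members are too divergent, and their short coding regions make up little of a 30 kb segment. Both populations also face the same reference and mask.

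So we should expect estimates near four and eight, with the second about twice the first and the ratio more secure than the absolute values. The segment should be called variable: even if the other five populations all sat at six, the standard deviation would be about 1.1, above the 0.7 cutoff.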